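**Counting ganglion cells in early chick retina**

In central chick retina at embryonic days (E) 5–6, the traditional ganglion cell markers neurofilament-M (NF-M) and RA4 also transiently label cells bearing amacrine, horizontal, bipolar or photoreceptor markers. Counting labeled cells as ganglion cells therefore mixes classes, and a change in general neurogenesis can pass for a change in ganglion cell fate. Shape and position cannot rescue the count, because amacrine and horizontal precursors also migrate vitreally. By E6, RA4 also misses most ganglion cell bodies.

One possible explanation is that all neuronal precursors use these proteins while migrating, and only long-axon neurons need to keep them.

Radial precursor labeling leaves central retina by E8, although horizontal cells and some other neurons are still labeled then. The overlap is not established at E3–E4, in peripheral retina or in culture, but treat early labeled cells as mixed there too, and in other species. Both markers remain suitable for showing ganglion cell axons in the mature nerve fiber layer, and for mapping the front of neuronal differentiation after the optic cup forms.

Match samples by Hamburger–Hamilton stage and retinal position, because labeling spreads outward and changes quickly. Central radial RA4 cells are present at stage 29 and gone at stage 31, yet both stages occur at E6. One option at E6 is to cut 10 µm sections 50–600 µm from the optic nerve head.

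Through about E6, the first alternative to try is staining for Islet1 (1:50) or Hu C/D (1:100), with Prox1 (1:5,000) to exclude horizontal cells. The accuracy of this count is not established, so check in each experimental group that your marker does not overlap with AP2α, which labels many amacrine and some horizontal cells.

The first cholinergic amacrine cells escape that check. They lie among ganglion cells at E6, express Islet1, and lack Prox1, AP2α and Brn3a. Their share is unknown and may be small. Their Hu C/D expression is also unknown, so allow for them with either marker.

Report early NF-M or RA4 counts as mixed neuronal precursors and young neurons. Through about E6, try estimating ganglion cells from Islet1-positive or Hu C/D-positive cells that lack Prox1. At E6, or if treatment accelerates development, also exclude choline acetyltransferase-positive cells or cross-check with Brn3a.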